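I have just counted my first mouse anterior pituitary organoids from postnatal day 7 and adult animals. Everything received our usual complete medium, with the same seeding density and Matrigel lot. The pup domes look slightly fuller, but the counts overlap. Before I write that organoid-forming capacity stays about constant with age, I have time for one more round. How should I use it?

Use it to test both ages in two media. Complete medium was developed for adult tissue and suppresses neonatal formation, so more replicates in it would repeat the same underestimate.

Prepare your supplemented serum-free base with just EGF, RSPO1, cholera toxin and SB202190, keeping their present concentrations. Drop the three FGFs, SHH, IGF-1, noggin, A83-01 and nicotinamide. Divide at least three independent suspensions per age between this and complete medium, at 10,000 cells per dome, and count on one schedule before passaging.

Base your conclusion on the leaner medium, and test the age-by-medium interaction while accounting for shared suspensions. Expect pup counts to climb many times over and adult counts to hold steady. If adults fall, the ratio is inflated.

Also divide counts by the number of SOX2-positive cells seeded, because pups start with more, and verify that the organoids express SOX2 without hormones. The evidence for this formulation is narrow. If it disappoints, omit each factor singly, retain those that prove necessary, and retest the mixture at both ages.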